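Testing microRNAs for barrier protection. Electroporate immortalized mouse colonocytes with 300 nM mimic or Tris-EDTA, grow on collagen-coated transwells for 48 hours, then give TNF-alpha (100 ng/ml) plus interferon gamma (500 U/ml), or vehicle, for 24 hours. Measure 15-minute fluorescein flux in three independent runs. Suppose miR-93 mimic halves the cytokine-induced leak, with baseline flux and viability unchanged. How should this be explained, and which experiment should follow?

Your buffer control leaves open whether any small RNA duplex would have done this, by triggering RNA sensors or competing with endogenous microRNAs for Argonaute. To explain the result, though, that effect would have to remove half the cytokine response while sparing baseline flux and viability. Short mimics are generally weak immune stimulants, and sensing them would more likely add to inflammatory injury. A concentration of 300 nM is also ordinary for electroporation, where exposure is brief and uptake partial. Some nonspecific effect is possible, but protection this large is unlikely.

The Tris-EDTA also deserves a look, since chelating calcium opens junctions and could make the control monolayers fragile. Assuming a typical 20 µM mimic stock and a matched volume of buffer, the cuvette would contain roughly 15 µM EDTA at most. That is then diluted into medium with around millimolar calcium, and the junctions form over the next two days. Tris is similarly diluted, and both arms share the pulse and collagen, so these offer no good explanation.

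Fluorescein is pH-sensitive and can be carried by anion transporters, so its signal could change without the junctions changing. However, a 15-minute flux across a cytokine-damaged monolayer should be mostly paracellular. In fresh, buffered assay medium, neither effect should come close to halving the leak.

The likeliest explanation is that miR-93 represses one or more transcripts needed for cytokine signalling or the junctional disruption that follows. Next, identify that target by intersecting predicted seed matches with transcripts lowered by the mimic in cytokine-treated cells, including a seed-mutant duplex at 300 nM to confirm sequence dependence in the flux assay. Check the best candidate by immunoblot and with wild-type and site-mutated 3′ UTR reporters. The decisive test is whether its knockdown reproduces the protection and whether re-expressing it without its 3′ UTR restores the leak despite miR-93.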